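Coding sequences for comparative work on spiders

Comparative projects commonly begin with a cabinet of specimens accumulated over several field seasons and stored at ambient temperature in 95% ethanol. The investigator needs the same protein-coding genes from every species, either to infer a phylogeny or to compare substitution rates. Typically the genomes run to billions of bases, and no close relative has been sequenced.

The first molecule to try is RNA. Although often presumed lost, it can survive well enough to recover around nine-tenths of the conserved genes scored by BUSCO and a few thousand shared single-copy orthologs. Dehydration probably protects it, and assemblers need only overlapping pieces. By comparison, recollection takes seasons, capture returns preselected loci, and genomic sequencing scatters exons among contigs.

Begin with a few specimens, the oldest among them, and retain duplicates as vouchers. Each blotted body is ground over liquid nitrogen and extracted with 900 µl of TRIzol and 8 µl of glycogen, or more for large animals. Extracts with the best size distributions undergo low-input cDNA amplification, Nextera XT preparation and paired-end sequencing. Reads are assembled with rnaSPAdes, collapsed with CD-HIT at 90% identity, and cleared of prey and microbial sequences. Predicted coding regions are then assigned to arachnid ortholog groups.

Complete and fragmented BUSCOs should be counted separately. How often extraction fails is unknown, and repeated failure justifies DNA or fresh material. These expectations are not established for 70% ethanol, formalin, decades of storage or expression measurements.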